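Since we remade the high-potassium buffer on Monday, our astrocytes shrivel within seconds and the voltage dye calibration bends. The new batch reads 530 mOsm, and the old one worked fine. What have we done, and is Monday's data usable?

You've most likely added KCl on top of the normal NaCl instead of replacing it. The buffer should be about 290 to 310 mOsm, and an extra 125 mM or so of KCl would explain your reading. The cells shrink as water leaves, concentrating their potassium and dye and bending the calibration.

1. Check Monday's weighing record for full-strength NaCl. If it was reduced correctly, look for a stock dilution error or the wrong salt. Reading the old buffer or a standard will check the osmometer.
2. Remake it with NaCl plus KCl held constant. A typical recipe is, in mM, 140 KCl, 5 NaCl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, at pH 7.4. Don't dilute the bad batch, since that dilutes everything else too.
3. Match it to within about 10 mOsm of your normal bath, then mix the two for intermediate standards and test on fresh cells.

Monday's calibration isn't usable, even at the lower points if they were mixed from this batch, and neither is anything recorded during or after exposure. Recordings made beforehand in normal buffer are fine as relative fluorescence changes. You could convert those to approximate millivolts with a new calibration if dye loading and settings match and your earlier curves were reproducible, but repeat any key experiments.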